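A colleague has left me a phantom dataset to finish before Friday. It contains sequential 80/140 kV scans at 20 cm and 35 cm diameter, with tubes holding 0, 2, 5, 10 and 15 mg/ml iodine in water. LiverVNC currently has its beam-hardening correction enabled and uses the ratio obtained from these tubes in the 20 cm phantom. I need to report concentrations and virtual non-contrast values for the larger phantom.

I should keep the correction on, retain the 20 cm ratio and process the large phantom normally. The software expects a head-sized iodine ratio, and that is what it has been given.

I would hesitate if the tubes held calcium. Ratios can grow with diameter at sequential 80/140 kV and shrink with split filtration, and calcium's moves less than iodine's, so the built-in adjustment overshoots. At abdominal size, that means leftover calcium and readings about a fifth low sequentially, or split-filter values saturating at either limit. I would then have to measure the size trend and use matched ratios with the correction off. These tubes contain iodine, however, so that mismatch is absent.

My steps are the routine ones.

1. I will load the two 35 cm series and check their alignment, since they were acquired one after the other.
2. I will confirm that the saved ratio and correction have loaded, and that the basis materials suit the water background. I will not substitute a 35 cm ratio, because the software already allows for the extra diameter.
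3. I will generate the iodine map and virtual non-contrast images.
4. I will place equal regions in the centre of each tube on several slices, avoiding walls and bubbles, and record the means and standard deviations.
5. I will tabulate measured against prepared concentration, giving the difference in mg/ml for each tube.
6. I will compare each tube's virtual non-contrast value with that of the iodine-free tube. They should agree within our usual tolerance, with no steady drift across concentrations.
7. I will record the tube voltages, reconstruction, software version, ratio and correction setting alongside the results.

Nothing here calls for new scans or custom settings, so I can finish the report from the data already in hand.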